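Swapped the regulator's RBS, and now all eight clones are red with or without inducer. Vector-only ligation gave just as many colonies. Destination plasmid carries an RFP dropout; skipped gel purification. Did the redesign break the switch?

Probably not. Your eight clones are almost certainly the original destination plasmid with its RFP dropout still in place, so you haven't tested the redesign yet. The dropout is red regardless of inducer, and getting as many colonies without insert means that vector background dominates the plate.

Without gel purification, the excised RFP fragment stays in the mix and can ligate straight back in. Any uncut plasmid also transforms very efficiently. To confirm, run colony PCR across the insertion site or a diagnostic digest on two or three clones, with the parent plasmid alongside. Before rebuilding, check the plate for pale colonies, ideally under blue light after another day for the color to develop. One correct clone is all you need.

Otherwise, digest 1 to 2 µg of destination plasmid with 10 to 20 units of each enzyme in 50 µL for one to two hours. Dephosphorylate it, then gel purify the backbone, running it far enough to separate it from uncut plasmid. Ligate about 50 ng with a threefold molar excess of insert. The insert must carry 5' phosphates, which digested fragments have but ordinary PCR products and annealed oligos lack. Include vector-only controls with and without ligase: red colonies without ligase indicate uncut plasmid, while a large increase with ligase indicates religation. If both are clean but the insert plate is empty too, check the insert's ends and the ligase buffer.

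If the backbone and dropout are too similar in size to separate, add an enzyme that cuts only inside RFP, or amplify the backbone by PCR and treat it with DpnI. If this is Golden Gate, skipping the gel is normal, so check the overhangs and enzyme activity, and finish with a digestion step.

Pick nonred colonies, sequence across the new RBS, and test them beside the old switch. If the switch's own output is also red, screen by PCR, since a leaky correct clone could resemble the parent.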